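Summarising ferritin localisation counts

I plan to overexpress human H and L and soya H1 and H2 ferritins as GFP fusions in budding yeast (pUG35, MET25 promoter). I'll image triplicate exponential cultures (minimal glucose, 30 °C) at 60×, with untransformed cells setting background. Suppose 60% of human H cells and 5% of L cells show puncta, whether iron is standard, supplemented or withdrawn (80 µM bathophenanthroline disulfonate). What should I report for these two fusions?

A GFP fusion shows where the tagged protein accumulates. Dispersed subunits or individual ferritin cages give diffuse fluorescence, while bright puncta mark local concentrations of many molecules. Could GFP itself be forming them? Free GFP is normally diffuse in the yeast cytoplasm and nucleus, and both fusions share the same tag, vector, promoter and growth conditions. Puncta driven by the tag alone should appear with L too, so its 5% leaves little room for such a background to explain 60% with H. There is also no iron-dependent shift for GFP to account for.

Report that overexpressed human H-ferritin–GFP formed puncta in 60% of cells, compared with 5% for L-ferritin–GFP, a difference of 55 percentage points, or about twelvefold. State that neither frequency changed with iron supplementation or withdrawal using 80 µM bathophenanthroline disulfonate. For each condition, give the mean and spread across the three cultures, the number of cells scored and representative images. The H fusion is much more prone to form puncta, regardless of the iron conditions tested.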